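A plant geneticist naturally assumes that a transcript seldom found among clones is scarce in the plant. Yet transcripts from duplicated first exons can amplify unequally, probably because their leaders differ, and changing the primer can reverse the majority. Whenever a mixture is copied, counts reflect ease of recovery as well as abundance.

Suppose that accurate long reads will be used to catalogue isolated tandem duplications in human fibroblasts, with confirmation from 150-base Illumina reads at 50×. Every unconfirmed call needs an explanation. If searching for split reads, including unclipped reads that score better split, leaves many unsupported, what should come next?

Sequencing here corresponds to amplification and cloning, and the junction to the elusive transcript. A poorly recovered junction would be mistaken for one that matches the reference, exaggerating the role of identical repeats. In fact, roughly three quarters of unsupported duplications have distinguishable junctions, but few correct reads cross them, probably through poor sequencing.

There is no gene-specific primer to change, so use the long reads instead. Assemble each alternative allele accurately, with 2 kb flanks. Calculate the fraction of 150-base breakpoint windows that favour a reference carrying the duplication over the original. Then map the real reads to the allele and count error-free crossings. Classify fractions below 0.3 as uninformative, and fractions of at least 0.5 with under five crossings as probably poorly sequenced.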